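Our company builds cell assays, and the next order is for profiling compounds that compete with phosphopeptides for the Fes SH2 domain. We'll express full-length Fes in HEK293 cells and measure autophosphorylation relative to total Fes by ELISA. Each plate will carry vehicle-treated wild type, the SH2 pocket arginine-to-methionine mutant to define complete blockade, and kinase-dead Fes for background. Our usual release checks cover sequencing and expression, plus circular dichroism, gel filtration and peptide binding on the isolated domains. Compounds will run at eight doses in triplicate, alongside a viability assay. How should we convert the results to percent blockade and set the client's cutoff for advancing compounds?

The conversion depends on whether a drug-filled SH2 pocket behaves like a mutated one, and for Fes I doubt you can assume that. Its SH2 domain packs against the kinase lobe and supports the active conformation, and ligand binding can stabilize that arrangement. A domain with two jobs can lose both to one substitution, so what would the release checks show if the kinase contact were damaged too? They could all pass, because they report overall folding and peptide binding with the kinase absent. Such damage is only a possibility, but it could explain none, some or all of the mutant's lost activity. Calling that level complete blockade risks making a fully effective competitor look partial.

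Set the scale on wild-type Fes instead. Deliver a phosphatase-resistant competing phosphopeptide at increasing doses beside a nonbinding version, and confirm that it displaces a binding partner in cells. Subtract the kinase-dead phospho-to-total ratio throughout, then calculate blockade as 100 times the compound's drop from vehicle divided by the peptide's drop at saturation. Provisionally advance compounds reaching 50 percent at nontoxic doses, showing the mutant only for reference. If the peptide barely lowers autophosphorylation, the ELISA cannot be calibrated this way, so apply the cutoff to displacement in your existing binding assay.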